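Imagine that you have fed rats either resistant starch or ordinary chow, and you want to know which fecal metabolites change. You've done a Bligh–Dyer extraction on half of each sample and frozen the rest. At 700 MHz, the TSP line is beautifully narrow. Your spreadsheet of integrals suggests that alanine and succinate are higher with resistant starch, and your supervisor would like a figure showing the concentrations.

Remove any broad background before you call those integrals concentrations. Overlay the spectra, equally scaled, and zoom into 1–5 ppm. Do the baselines fan out? That's probably macromolecules, and every window gains their height times its width. Narrow TSP doesn't exclude this, and normalizing won't fix it.

Ideally, make fecal water from your frozen halves and ultrafilter it all. Use 3 kDa filters, rinsed ten times, at 14,000 × g for 30 minutes at 4 °C.

If you can't, filter some from each diet as your yardstick. At every point in each phased extract spectrum, take away the lowest value within 175 Hz on either side. Then take away the average of the result's empty first sixteenth. Try several widths, and give every rat the one that best matches the filtered baselines. Leave out the widened water region and integrate again.

Does alanine still differ at nearby widths, and in the filtrates? Then trust the difference. Accuracy remains unproven, though, so check the concentration by standard addition.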